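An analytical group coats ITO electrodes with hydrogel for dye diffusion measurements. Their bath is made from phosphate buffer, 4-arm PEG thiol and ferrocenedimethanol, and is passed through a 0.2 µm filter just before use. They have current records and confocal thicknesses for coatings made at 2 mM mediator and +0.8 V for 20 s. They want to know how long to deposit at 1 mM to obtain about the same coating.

Begin with what the instrument counts. Each mediator molecule oxidized at the electrode gives up one electron. Neglecting background current, the amount of oxidant made is Q/F, where Q = ∫I dt and F is the Faraday constant. Joining two thiols takes two oxidizing equivalents, so

moles of crosslinks = f × Q/(2F),

where f is the fraction of oxidant that goes into crosslinking. Equal charges therefore give similar amounts of crosslinking whenever f stays similar.

That condition breaks down when live cells are suspended in the bath. They probably reduce the mediator themselves, and below about 2 mM they can leave so little for the thiols that charge accumulates with hardly any gel. This bath, however, contains only filtered buffer, polymer and mediator. There are no cells to compete, so that threshold is irrelevant and ordinary charge matching is the right starting point.

To estimate the time, take current as roughly proportional to mediator concentration, c. If the current is steady, Q scales as c × t, and halving c doubles the time. If it decays as in simple planar diffusion, Q scales as c × √t, and the time quadruples. The new run should thus take roughly 40–80 s.

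The procedure follows directly.

1. Integrate the 20 s record to obtain the target charge.
2. Prepare the 1 mM bath, keeping polymer concentration, pH, electrode area and potential unchanged so that the charges are comparable.
3. Apply +0.8 V until the target is reached, and note the duration.
4. Rinse the coating and measure it by confocal microscopy, with about 0.1% of the PEG fluorescently labeled.
5. Correct any remaining difference by adjusting the duration, since diffusion can spread the same crosslinks over a somewhat different depth.
6. Repeat at the final setting to confirm it, and use that charge for subsequent coatings.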